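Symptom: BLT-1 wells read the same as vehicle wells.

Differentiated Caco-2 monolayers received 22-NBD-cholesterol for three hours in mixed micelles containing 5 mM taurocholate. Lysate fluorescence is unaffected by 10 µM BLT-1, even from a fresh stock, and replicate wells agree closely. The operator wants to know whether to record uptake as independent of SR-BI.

Likely cause: This is the expected behaviour of the NBD analogue, and it does not exclude SR-BI from cholesterol uptake. The same block can suppress 21-methylpyrenyl-cholesterol uptake by more than 60%. Further NBD plates will not expose the missing effect.

Remedy:

1. Change to the pyrene analogue or radiolabelled cholesterol. This step matters most.
2. Compare three-hour uptake of 5 µM probe from lipid mixtures made with 2 and 5 mM taurocholate. Look for at least a tenfold gain with pyrene. A slight gain, typical of NBD, suggests that the probe bypasses the micelles.
3. Retest BLT-1 on both probes, and base replication on the responsive one's effect and scatter.
4. If both remain flat, verify receptor expression and inhibitor activity.

Caution: NBD is not automatically a passive marker. Its entry can decline with high ezetimibe concentrations in Caco-2 or with SR-BI knockout in mouse macrophages. Qualify it through carrier comparisons, ezetimibe treatment and SR-BI or NPC1L1 knockdown. Published results conflict, so confirm these expectations with your own cell stock.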